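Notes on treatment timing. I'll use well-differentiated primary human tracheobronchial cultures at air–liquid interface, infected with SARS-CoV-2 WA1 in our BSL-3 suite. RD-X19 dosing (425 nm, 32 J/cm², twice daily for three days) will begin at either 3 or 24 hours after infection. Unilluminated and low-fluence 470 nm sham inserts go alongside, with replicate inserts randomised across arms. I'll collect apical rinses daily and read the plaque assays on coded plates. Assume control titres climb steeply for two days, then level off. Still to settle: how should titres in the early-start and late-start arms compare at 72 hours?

If I got the timing comparison wrong despite well-behaved controls, where would I look? I'd start with injury to the epithelium, because neither darkness nor a weak 470 nm sham tests repeated 425 nm exposure, and fewer living cells make less virus. But a tenfold to hundredfold reduction through cell loss alone would require losing roughly 90 to 99% of the producing cells. That should show as lost ciliary beating or leaking inserts, and it seems unlikely in well-differentiated tissue given spaced 32 J/cm² doses. Viability and resistance readings on illuminated, uninfected inserts would check for subtler injury.

Next I'd look at the schedule. With twelve-hour spacing, the early arm has received six doses before the 72-hour rinse and the late arm four. That is a real difference, so I can't attribute the gap purely to starting time. However, it favours the same arm and doesn't change my predicted order.

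At three hours, treatment begins before much progeny virus has appeared, so it can restrain successive rounds of spread. At 24 hours, many more cells are already producing virus, although titres are still climbing and there is room for an effect. The control plateau could let treated cultures close some of the gap, but continued dosing makes complete catch-up less likely.

Provided the light is active in this tissue, I expect the lowest 72-hour titres in the early-start arm, a smaller reduction in the late-start arm, and similarly high titres in the sham and unilluminated inserts. The daily rinses will show whether growth was suppressed or merely delayed.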